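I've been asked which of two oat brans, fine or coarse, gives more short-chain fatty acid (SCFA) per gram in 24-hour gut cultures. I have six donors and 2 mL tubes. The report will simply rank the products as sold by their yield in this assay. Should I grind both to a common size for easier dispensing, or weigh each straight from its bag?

Two things travel together here, food and solid surface. That causes trouble when one ingredient is credited with what its accompaniments do. Vortices in a well fed with acid and base look driven by the surfactant formed there, yet appear without it, possibly through buoyancy.

Likewise, inedible beads can modestly lift SCFA, finer ones more, even after 24 hours in 5% glucose. Reports are mixed, so anyone claiming better nutrient access should check beads of several sizes and masses in fed cultures.

But I am only ranking yields. Any physical boost belongs to the product and ought to count, and regrinding would alter it. I'll weigh 20 mg straight from each bag, include substrate-free tubes, inoculate at 1%, and compare within donors, without beads.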